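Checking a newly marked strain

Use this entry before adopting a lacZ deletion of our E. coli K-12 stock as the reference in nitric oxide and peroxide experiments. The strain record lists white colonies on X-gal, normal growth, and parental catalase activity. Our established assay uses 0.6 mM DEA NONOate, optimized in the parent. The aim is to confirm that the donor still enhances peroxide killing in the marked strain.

1. Keep the established doses. Lowering the donor matters when catalase is missing, because protection by excess nitric oxide can then mask the remaining sensitization. This strain retains catalase, so 0.6 mM remains appropriate.
2. Plate untreated, donor-only, peroxide-only and combined samples alongside the parent, so that each agent's own effect is accounted for.
3. Calculate I = log10[S(both) / (S(donor) × S(H2O2))] from the surviving fractions. Accept the strain if I is negative and matches the parent within replicate variation, since that indicates normal sensitization.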